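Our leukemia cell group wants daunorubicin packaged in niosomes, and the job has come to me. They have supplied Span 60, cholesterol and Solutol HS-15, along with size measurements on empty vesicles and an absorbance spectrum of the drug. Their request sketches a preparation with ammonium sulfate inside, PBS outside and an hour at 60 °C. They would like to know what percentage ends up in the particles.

This is a surfactant membrane, yet the temperature comes from a phospholipid recipe. With doxorubicin, these niosomes load better at room temperature, apparently because heat lets the gradient escape. They also entrap roughly twice as much in pH 9 Tris as in PBS. The likely reason is the larger uncharged fraction, approximately 1/(1 + 10^(pKa − pH)), although Tris itself could contribute. Daunorubicin is a closely related weak base, but the evidence is slim even for doxorubicin, so I must test whether this carries over.

1. I will make a 55:35:10 molar film of Span 60, cholesterol and Solutol and hydrate it in 120 mM ammonium sulfate.
2. I will sonicate and extrude while the vesicles are empty, since sizing can spill cargo.
3. Just before loading, I will exchange the main portion into 0.1 M Tris, pH 9.0, and a smaller portion into PBS.
4. I will add one volume of 1 mg/mL drug in saline to nine volumes of vesicles, starting near 1:10 drug to membrane mass.
5. Both portions will stand unstirred in darkness at room temperature, with an aliquot of each at 60 °C for comparison. Sampling at 15, 30 and 60 minutes should catch the peak.
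6. From each sample I will reserve some suspension and promptly pellet the remainder at 4 °C.
7. I will dilute suspension and supernatant equally in 1:1 isopropanol and Tris, confirm that 482 nm suits daunorubicin, and read against matched standards. Entrapment (%) is 100 × (1 − supernatant concentration/total concentration).

Precipitated drug would masquerade as cargo, so I will spin a vesicle-free mixture too, and compare starting and final totals for degradation. Vesicles with Tris inside and out will tell me how much uptake happens without a gradient. The cell group gets the best preparation once its free drug has been removed.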